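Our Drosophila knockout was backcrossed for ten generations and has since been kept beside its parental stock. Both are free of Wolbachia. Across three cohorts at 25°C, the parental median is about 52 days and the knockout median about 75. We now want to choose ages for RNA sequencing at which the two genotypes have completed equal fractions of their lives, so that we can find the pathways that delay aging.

Those sampling ages depend on whether the gap belongs to the gene. Suppose both genotypes would live L days, but an infection costs the parental stock a fraction f. The knockout's apparent advantage is [L−L(1−f)]/[L(1−f)] = f/(1−f). Your whole gap follows from f = 1−52/75, or about 0.3.

Nora virus, a common and often symptomless resident of fly stocks, can plausibly produce false gains of 30–60%. It passes through feces, so backcrossing does not control it and every cohort repeats the bias. Since healthy wild types can reach 70–90 days, a median of 45–60 offers no comfort. You could end up sequencing an antiviral response.

Therefore, first run Nora RT-qPCR on both stocks, using flies aged three weeks or more. If either is positive, soak embryos from both in 3% bleach for three minutes and rinse twice in distilled water, one minute each. Recolonize from fresh food, avoiding untested feces. Retest after two generations and in each aged cohort, because flipping can bring infection back.

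Choose sampling ages from three new cohorts, provided the gap survives. The evidence on Nora's cost is correlational, so this repeat is your check.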